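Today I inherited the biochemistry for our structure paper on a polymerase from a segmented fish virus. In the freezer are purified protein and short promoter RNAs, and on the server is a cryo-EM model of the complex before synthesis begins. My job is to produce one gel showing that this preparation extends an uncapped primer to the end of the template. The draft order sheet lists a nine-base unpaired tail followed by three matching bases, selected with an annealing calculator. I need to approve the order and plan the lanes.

The calculator assumes two free strands, so I should open the model before signing anything. Which template base is at +1, the incoming nucleotide site? Is the following base exposed or buried?

If base 2 is at +1 and base 3 is buried, as in the tilapia lake virus enzyme, I want two matches, ending opposite base 2. If the template sits one position further in, as in influenza polymerase, three may be fine. I will order both with the same tail and let the model set my first choice.

What worries me is a false reassurance. A primer that overshoots +1 can give a little product while the NTP for that base is absent. Once present, that NTP probably wins the site, and my final gel would be blank.

So each primer gets three lanes. The first lacks the NTP matching +1, assuming I can still copy a few bases without it. The second restores it. The third has all four. If restoring it erases the band, I cut back the overlap.

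I also need to be able to interpret a blank. I will run a no-primer lane with radiolabelled NTP, but an active enzyme might make nothing there, even with a nucleotide bound. My real activity control is a dinucleotide complementary to the first two template bases.

For the register, I will omit one NTP and calculate primer length + last position copied − overlap. The 11-mer with two matches, if stalled after position 8, should give 17 nucleotides. Something near 19 could be misincorporation. If we switch to linked promoter ends, two long bands about ten apart could reflect stopping before the 5′ hook and reading through it.

I should word the paper cautiously. The competition has not been measured directly, and the precedent is a single enzyme. Ours might let its template slide and accept both primers, and those six lanes will show whether it accepts them.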